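Seeing Theileria-infected white blood cells thrive under a drug, you might call the drug useless, since this parasite drives their growth. Count the parasites, though, and you may find them sharply depleted. Possibly the remainder are enough to keep their hosts dividing.

You could similarly misjudge a brain extract that produces no α-synuclein clumps in reporter cells. It may contain seeds of this Parkinson's protein whose aggregates, perhaps, grow too slowly for dividing cells to accumulate them. Both tests wait for a consequence that need not follow.

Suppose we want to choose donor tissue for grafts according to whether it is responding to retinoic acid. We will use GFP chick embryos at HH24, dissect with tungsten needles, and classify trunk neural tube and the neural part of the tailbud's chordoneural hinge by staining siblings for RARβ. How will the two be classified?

Again the label hangs on one consequence. RARβ transcription takes the place of growth arrest or clumping, and tissue that responds without it will pass as unresponsive. Expect a positive trunk and a nearly blank hinge. Your supposed comparison of responding and unresponding grafts would actually compare two responding tissues.

RARβ simply underreports in the late chick tailbud. Crabp2 reveals the activity, reaching the neural hinge by HH24, possibly because it uses DR1/DR2 response elements instead of DR5. So classify the hinge with Crabp2, on sections, and take no reassurance from the trunk. Before grafting, give HH19-22 tailbud explants 5 µM RAR and RXR antagonists for 24 hours, and confirm that Crabp2 fades relative to vehicle controls developed alongside them.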